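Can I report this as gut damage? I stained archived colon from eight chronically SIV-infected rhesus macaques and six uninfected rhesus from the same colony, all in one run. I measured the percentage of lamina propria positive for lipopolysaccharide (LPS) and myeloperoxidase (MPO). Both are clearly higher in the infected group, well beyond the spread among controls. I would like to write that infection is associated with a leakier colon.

Best answer: Yes, that is a sound reading. These stains mislead when used to rank different species, because healthy levels differ. A healthy African green monkey can have as much colonic LPS and MPO as some chronically infected rhesus while its epithelium stays intact. Your animals are all rhesus, however, so your controls already supply the right baseline, and in rhesus a rise in both markers is a useful sign of damage. Compare the groups using one mean per animal for each marker, and report the increase as you planned.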